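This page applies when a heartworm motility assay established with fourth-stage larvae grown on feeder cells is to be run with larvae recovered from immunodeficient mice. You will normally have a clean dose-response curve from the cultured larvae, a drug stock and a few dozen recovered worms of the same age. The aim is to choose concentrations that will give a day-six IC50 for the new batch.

Extend the dilution series to 300–1,000 times the cultured IC50, as far as solubility allows.

1. Set the top dose first. Cultured larvae stay motile but are stunted and can be far more sensitive, so doses centred on their IC50 may leave every mouse-reared worm moving. For moxidectin, expect a shift from below one micromolar to tens of micromolar.
2. Put most larvae at high doses, where the response probably lies. Use vehicle plus 0.3, 3, 10, 30, 60 and 100 µM moxidectin.
3. Check beforehand for precipitation in complete medium, because undissolved drug overstates exposure. Report nominal concentrations, and match the vehicle to the highest solvent level.
4. Run cultured larvae alongside, comparing length and moulting. Evidence for the shift is thin, so measure it for each drug.
5. Fit percentage immotile at concentration C as bottom + (top − bottom) × C/(IC50 + C). Because extrapolation is unreliable, report the IC50 as above the highest usable dose if responses never reach 50%, and as approximate without an upper plateau.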